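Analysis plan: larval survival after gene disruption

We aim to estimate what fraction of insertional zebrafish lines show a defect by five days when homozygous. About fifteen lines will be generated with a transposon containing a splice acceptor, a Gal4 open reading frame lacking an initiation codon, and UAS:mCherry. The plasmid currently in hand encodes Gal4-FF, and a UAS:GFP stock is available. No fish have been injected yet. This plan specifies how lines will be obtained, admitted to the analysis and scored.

Activator. The estimate requires recoverable lines, so we will replace Gal4-FF with Gal4-VP16. Using the existing plasmid could leave us with no denominator, probably because a weak activator fused to another protein at native levels produces too little signal. Toxicity might seem a reason to retain it, but overt phenotypes from the activator have not been evident in Gal4-VP16 fusion lines. Support comes from one backbone and the mechanism is inferred, so we will verify performance ourselves.

Decision before rearing. Both constructs will be injected in parallel at about 25 pg, with and without 25 pg of transposase mRNA, and imaged at three days using fixed settings. A construct passes if embryos lacking transposase are dark, nearly all those receiving it have fluorescent cells, and 20–30% show strong or extensive expression. Gal4-FF will be abandoned if visibly dimmer than Gal4-VP16. We will not try to offset dimness with additional founders.

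Sample size. The brightest 20–30% will be reared. Assuming 0.15 lines per screened Gal4-VP16 founder, fifteen lines require about 100 founders. Initial crosses will update this rate. If N founders yield nothing, we will report 3/N as the approximate 95% upper limit on lines per founder and reassess the vector.

Inclusion. Founders will be crossed directly to UAS:GFP fish. Patterns expressing both reporters qualify, while mCherry-only patterns will be excluded as enhancer traps. Inverse PCR or 5′ RACE will identify each insertion, and we will require an in-frame fusion linked to fluorescence. Fading lines will be retested against UAS:GFP before exclusion, since the internal reporter can be silenced.

Outcome. We will divide the number of lines with homozygous defects by the number scored. Residual wild-type transcript will be reported for each, because up to about 30% may persist and mask a defect. The estimate will not extend to proteins with signal peptides, which this trap is expected to miss.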